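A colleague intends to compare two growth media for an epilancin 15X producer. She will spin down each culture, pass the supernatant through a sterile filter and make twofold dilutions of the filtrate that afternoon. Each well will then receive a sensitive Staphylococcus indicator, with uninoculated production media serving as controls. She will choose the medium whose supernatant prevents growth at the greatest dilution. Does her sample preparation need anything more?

The preparation is adequate as written. The case that calls for extra work is an epilancin purified by HPLC with trifluoroacetic acid (TFA). If that material is merely dried and taken up in water, it appears much less potent, probably because trifluoroacetate stays paired with the peptide. Such samples are lyophilized from 2 mM HCl at least three times, redissolved in water and quantified before testing.

Her samples, however, go from the centrifuge through a filter and into the plate. They never meet an HPLC column, TFA or a dryer, so none of those can have lowered their activity. Acid treatment would take four to five days and lose some peptide, with no trifluoroacetate to remove.

Her endpoint also suits her question. The greatest inhibitory dilution compares the antibacterial activity accumulated in the two cultures, and the uninoculated controls will show whether either medium inhibits the indicator by itself. She should assay the fresh filtrates directly and choose the medium as planned.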